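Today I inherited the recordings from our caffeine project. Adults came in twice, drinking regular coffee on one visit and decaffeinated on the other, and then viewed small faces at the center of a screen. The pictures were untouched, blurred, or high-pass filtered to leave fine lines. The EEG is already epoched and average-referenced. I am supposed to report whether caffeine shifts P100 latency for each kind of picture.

My habit would be to take the maximum over O1, Oz and O2, but the fine-line faces make me hesitate. They can drive all three sites negative at P100 time, probably because detail recruits an overlapping occipital response. My script would still return a latency, perhaps the last sample searched, and I could miss a real caffeine shift.

I'll use PO7 and PO8 for everything instead. Since other groups' findings conflict, I need to see the polarity myself. That means separate traces at all five sites for each picture type and drink, because one merged trace could look normal despite an inversion. Any site lacking a positive peak in one of them is out.

I also can't predict whether the high-pass P100 will come first or last, or be biggest or smallest, as labs differ on both. I'll begin at 60 to 140 ms and move the upper limit out for all conditions if it crowds a peak. Then I'll log each person's highest local maximum, verify that the N170 follows it, and model latency by drink, filter and hemisphere.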